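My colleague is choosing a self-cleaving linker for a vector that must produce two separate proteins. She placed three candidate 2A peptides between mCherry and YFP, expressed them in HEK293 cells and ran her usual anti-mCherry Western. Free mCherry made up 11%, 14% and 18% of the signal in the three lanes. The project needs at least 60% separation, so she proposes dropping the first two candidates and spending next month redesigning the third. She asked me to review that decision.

Keep all three candidates, and postpone the redesign until the blot is calibrated. Free mCherry can give far less Western signal per molecule than a fusion containing it. Separation can consequently look five or more times lower than it is, so any of these linkers might already pass.

First, probe the same lysates with anti-GFP, which recognizes YFP. Work out P/(P + U) for each antibody, with P as the separated product and U as the fusion. A mismatch exposes bias, although a match could mean that both small products are lost alike.

Next, put equimolar fully separated and intact standards on the sample membrane. Their anti-mCherry signal ratio, product over fusion, is k. Judge the 60% requirement against P/(P + kU). Confirm the answer without transfer by scaling FRET loss between noncleavable and fully separated controls.

Do not pick a winner from the present order either. Raw ratios can follow broad trends while misranking close candidates. The evidence for this bias is narrow, and if her own k is near 1, her original figures stand.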